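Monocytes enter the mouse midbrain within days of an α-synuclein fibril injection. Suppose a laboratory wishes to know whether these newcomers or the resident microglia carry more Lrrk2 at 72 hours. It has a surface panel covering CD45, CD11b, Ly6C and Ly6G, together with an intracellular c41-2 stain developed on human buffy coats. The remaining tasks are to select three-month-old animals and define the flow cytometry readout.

Select animals that contain enough protein to measure. A comparison of wild types with knockouts may yield no specific signal, because mouse macrophages, at least in culture, have only about one-fifth of the human LRRK2 content. Replacing the antibody leaves that shortfall untouched.

The measurement group should be BAC transgenic mice overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), which raises macrophage content to around the human level. Order them together with knockouts for every run and a few nontransgenic littermates.

Begin with spleen, choosing the antibody concentration that best distinguishes transgenic from knockout myeloid cells. Signal in transgenics alone places endogenous protein below the detection limit, whereas failure in transgenics too points to the staining. This check matters because the design rests on little evidence.

In perfused midbrain, divide CD11b-positive, Ly6G-negative cells into CD45-low microglia and CD45-high infiltrates, retaining both Ly6C subsets. Subtract each population's knockout median from its transgenic median. Expect clear signal in infiltrates and little in microglia. These values describe overexpression, and a negative stain does not establish absence.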